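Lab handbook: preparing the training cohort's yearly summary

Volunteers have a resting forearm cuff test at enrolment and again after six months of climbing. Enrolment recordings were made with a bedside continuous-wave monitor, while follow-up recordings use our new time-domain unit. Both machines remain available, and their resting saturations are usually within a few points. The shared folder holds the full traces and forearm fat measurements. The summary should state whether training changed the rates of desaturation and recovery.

The oximeter changed between visits, so instrument and training effects are confounded. Time-domain slopes can be less than half those of a bedside monitor with no physiological change. The gap is poorly characterised across models, so measure ours.

1. Test several volunteers on both machines at a matched muscle site, confirming finger pulse loss. This separates device disagreement from training and cuff failure.
2. Fit desaturation over the first minute and recovery from release to the baseline crossing, because unequal windows add differences of their own.
3. Plot the between-device difference against the mean throughout the test. Close resting values can conceal large disagreement at low saturation, which no constant offset removes.
4. Flag readings at either display limit, since clipping distorts minima and overshoot.
5. Repeat follow-ups on the enrolment monitor wherever possible, because change is interpretable within one device. Otherwise, report the visits separately without attributing the difference to training.
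6. Describe neither machine as more accurate, since we have no gold standard.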